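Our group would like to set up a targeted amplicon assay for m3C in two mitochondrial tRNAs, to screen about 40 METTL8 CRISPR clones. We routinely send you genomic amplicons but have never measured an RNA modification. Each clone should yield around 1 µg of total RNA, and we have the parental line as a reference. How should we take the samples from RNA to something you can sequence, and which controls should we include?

I'd use gene-specific RT-PCR and read m3C32 as misincorporation in mt-tRNA-Thr and mt-tRNA-Ser(UCN), the two METTL8 targets. Reverse transcription records the modification as a sequence change, so the products can be sequenced much like your genomic amplicons.

DNase treat the RNA and use 200 to 500 ng per clone, saving the rest. No tRNA enrichment is needed. Anneal primers to the 3′ ends of both tRNAs and extend with ProtoScript II, which reads through m3C with strong misincorporation, mainly giving C-to-T changes. Use its supplied buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C, then 16 hours at 35 °C. The overnight step may be unnecessary, so try parental RNA with and without it. Use one master mix throughout, because mismatch rates depend on RT conditions.

Amplify each target separately for about 15 to 20 cycles with your usual adapter tails, keeping position 32 and a few flanking bases outside both primers. Add indexes with 6 to 8 more cycles. These products are short, so use about 1.8× beads after the first PCR and gel purify the final pool if dimers remain. Aim for 10,000 reads per target per clone, and flag the pool as short and low in diversity so it gets around 20% PhiX.

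Include three independent parental RNA preparations, a water blank, and no-RT controls for the parent and several clones. The no-RT controls matter most, since residual mitochondrial DNA looks unmodified and can mimic a knockout. An unmodified in vitro transcript or validated knockout sets the background, and a parental DNA amplicon excludes sequence variants.

Pilot the controls first, then score each clone's non-C fraction at position 32 against the parent. This is a relative measure, and true knockouts should approach background at both sites. Confirm hits by genotyping METTL8 and keep two or three independent clones. If the parental signal is weak, try another read-through enzyme such as Induro or TGIRT, starting at 42 °C overnight, or use primer extension with AMV RT to measure the stop directly.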